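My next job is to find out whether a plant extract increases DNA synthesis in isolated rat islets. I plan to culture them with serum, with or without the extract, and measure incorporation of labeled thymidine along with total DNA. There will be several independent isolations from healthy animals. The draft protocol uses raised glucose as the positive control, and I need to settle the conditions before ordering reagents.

A flat result for a test substance means something only if the positive control can move the same readout in the same tissue. So I need to ask whether glucose alone can do that here.

I know of one islet control that can need help. In non-diabetic human islets cultured with serum, IGF-1 alone can leave phospho-Akt flat at 90 minutes, while IGF-1 with MSDC-0160 raises it at Thr308 and Ser473. The cause is unknown and results differ between labs, so for that experiment I would check vehicle, each agent and both.

But my islets come from rats, and I'm measuring DNA synthesis. Rodent islets are reported to increase it in response to raised glucose unaided. Whatever explains the human Akt result, it gives me no reason to add a sensitizer. Even in human islets, the combination doesn't raise DNA synthesis, and MSDC-0160 blocks the rise that lithium produces.

That leaves the ordinary procedure.

1. I'll let each isolation recover, then distribute islets of similar size evenly among the wells.
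2. I'll set up basal glucose with vehicle, basal glucose with extract, and raised glucose with vehicle. Serum and solvent will match throughout, so neither can explain a difference.
3. I'll use the draft's culture and labeling schedule for every well.
4. I'll wash away free label, measure incorporated thymidine, and divide by total DNA to allow for unequal amounts of tissue.
5. I'll compare each treatment with its own isolation's baseline, counting isolations as the replicates.
6. I'll confirm that glucose raises incorporation in my hands before calling the extract inactive. If it doesn't, I'll examine islet health and the labeling.

Any increase will describe whole islets, since this measurement doesn't identify which cells made the DNA. I'm keeping raised glucose alone as the positive control and ordering the reagents as drafted.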